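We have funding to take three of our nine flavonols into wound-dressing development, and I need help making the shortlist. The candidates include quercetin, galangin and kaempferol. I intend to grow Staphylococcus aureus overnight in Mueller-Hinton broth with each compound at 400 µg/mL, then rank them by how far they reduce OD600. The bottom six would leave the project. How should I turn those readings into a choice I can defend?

Replace the single dose with twofold steps across about 8–512 µg/mL before ranking anything. In S. aureus broth tests, the three compounds you name inhibit within a narrow window, with turbidity returning at two to four times the minimum inhibitory concentration (MIC). Your screen could therefore discard your most potent candidate. Labs differ in their results, so check each compound's pattern on your own strain. Read every well, subtracting a cell-free compound blank at the matching dose. Shortlist the three with the lowest MICs, and tell the formulators which higher doses permitted growth.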